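Anyone mapping cones in a fish retina would assume that crisp labelling means a complete count. From my reading, it doesn't. The processing needed to label pigment RNA probably tears away patches of these light-sensing cells, so densities come out low even though those left behind look excellent.

I found a related warning about blue-native gels, which separate whole protein complexes. Their dye can split ATP synthase, mimicking incomplete assembly. Trying another detergent cannot expose the problem, because the dye stays in every run. In each case, the specimen gets blamed for a shortfall that its preparation can cause.

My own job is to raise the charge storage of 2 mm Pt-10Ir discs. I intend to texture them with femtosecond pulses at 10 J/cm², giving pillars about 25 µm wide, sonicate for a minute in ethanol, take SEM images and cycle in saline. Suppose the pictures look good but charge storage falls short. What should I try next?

I would be tempted to adjust the laser, but every measurement comes after one unchanging, vigorous treatment. Anything fragile could be gone before I first look. My handsome pillars would be like the surviving cones, and a fluence series would be like swapping detergents while keeping the dye. I could discard a perfectly good texture.

In fact, at this fluence, that single minute can break away microstructures as large as 5–10 µm and lower both charge storage and capacitance. Skipping cleaning is no answer, because redeposited nanoparticles add charge storage and then detach during cycling. I need a replacement.

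So I'll hold the laser settings and try a CO₂-snow jet, about 30° to the stage. It stabilizes the surface comparably and generally spares more performance, though spraying after lasing still costs pieces up to 2–4 µm. I'll set distance and duration from before-and-after images of identical spots, then compare sprayed, sonicated and uncleaned discs, three of each, over 45 cycles.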